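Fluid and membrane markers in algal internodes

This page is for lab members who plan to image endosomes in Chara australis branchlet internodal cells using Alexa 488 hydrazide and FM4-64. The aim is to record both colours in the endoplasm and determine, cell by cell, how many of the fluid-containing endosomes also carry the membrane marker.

1. Load for 45 minutes on ice, combining 2 mM Alexa 488 hydrazide with 10 µM FM4-64. A quick 10 minute warm pulse leaves more than two in five Alexa-positive endosomes apparently without FM4-64, which alone does not establish sorting.
2. Wash and chase for 40 minutes at room temperature, since Alexa puncta emerge only after warming. Keep both timings, because the benefit may owe more to duration than to cold.
3. Record the share of Alexa puncta carrying FM4-64, since intensity correlation measures something different. Expect over nine in ten.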